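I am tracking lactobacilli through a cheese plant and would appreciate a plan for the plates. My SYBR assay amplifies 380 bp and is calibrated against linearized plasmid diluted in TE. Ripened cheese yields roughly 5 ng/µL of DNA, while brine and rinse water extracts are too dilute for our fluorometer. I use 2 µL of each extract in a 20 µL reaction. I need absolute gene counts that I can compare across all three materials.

Build every plate from one master mix containing 0.05 ng/µL of non-target DNA. At your amplicon length, wells with very little DNA can amplify less efficiently. Your cheese could therefore read too high against the plasmid, even with an acceptable standard curve. Putting carrier only in the standards would leave the brine and rinse water at a disadvantage.

1. Check that pUC19 lacks sites for your primers, then include 1 µL of a 1 ng/µL stock per reaction, blanks included.
2. Trial final concentrations of 0, 0.025, 0.05 and 0.1 ng/µL on all three materials and on high and low standards. The benefit is documented only narrowly and depends on the mix.
3. Load unsubtracted fluorescence into LinRegPCR to estimate baselines. Fit log10 fluorescence against cycle through four to six exponential cycles, taking 100 × (10^slope − 1) as percent efficiency.
4. Use the smallest dose at which all groups agree, within 70–110%.

Before comparing materials, verify clean blanks and unchanged melt peaks, and run a separate inhibition test.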